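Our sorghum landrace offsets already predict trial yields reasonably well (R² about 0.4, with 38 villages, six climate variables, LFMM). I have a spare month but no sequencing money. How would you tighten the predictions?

I'd spend most of the month on the climate predictors, since they determine what the offset measures and cost nothing to improve. First fix a validation scheme that holds out whole villages, and whole trials if possible, with all tuning inside the folds. With 38 villages, it's easy to tune your way to an imaginary gain.

Replace annual averages with growing-season measures, such as rainy-season length, water deficit and heat around flowering, using CHIRPS and ERA5-Land. Use long-term climate for the villages but the actual season's weather for the trials. For a joint fit, aim for three or four weakly correlated variables, and try daylength or latitude, because photoperiod sensitivity matters greatly in sorghum landraces.

If the likely drivers are correlated, also try one LFMM per standardized variable, since a joint fit divides their effects noisily. Bind the effects into a SNPs-by-variables matrix B and compute `mean((B %*% d)^2)` for each scaled village-to-trial difference d. The gain is unproven on real data, so let your validation decide.

Next, give a week to the yields. Fit a mixed model with block and spatial effects, and account for trial means and overall landrace performance, since offset predicts mismatch rather than general vigor. Estimate heritability too, because it tells you roughly how much room remains.

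Use the last few days to try K one or two either side of its current value and to compare all SNPs with candidates. Averaging with gradient forest may help if responses look nonlinear. If yield prediction is the real goal, try GBLUP with genotype-by-environment terms, which learns directly from your yields. Keep plain climate distance as a baseline, and retain your current model unless the gain is consistent across folds.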